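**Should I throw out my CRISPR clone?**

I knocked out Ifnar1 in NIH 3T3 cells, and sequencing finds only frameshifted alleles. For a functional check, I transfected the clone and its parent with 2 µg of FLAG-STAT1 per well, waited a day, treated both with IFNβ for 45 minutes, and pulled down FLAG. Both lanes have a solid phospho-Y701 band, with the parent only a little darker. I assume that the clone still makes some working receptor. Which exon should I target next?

**Best answer**

Keep the clone for now. Your blot shows that some kinase can phosphorylate FLAG-STAT1, which does not establish that the receptor works. Overexpressing STAT1 can be enough to produce that band, even with IFNAR1 gone. IFNβ may then add little in the parent, leaving the two lines looking alike. The beads cannot clean this up, since they collect the very protein that carries the background.

The most useful change is to leave out the plasmid. I would proceed in this order.

1. Give untransfected parent and clone either IFNβ or medium, and blot endogenous STAT1. If the knockout is real, expect a clear phospho-band only in the treated parent. This may be all you need.
2. If later work requires FLAG, try a descending series of plasmid amounts, or a weak stable or inducible construct. Aim for roughly native abundance, with a quiet knockout and a clearly responsive parent.
3. Include untreated and treated wells of both lines at each amount, plus untransfected and empty-vector controls.
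4. Run the input lysate, resolving tagged from native STAT1 so that you can score them separately. A small tag may make this difficult. Do not rely on the native band as a clean internal control, because it can also become phosphorylated in transfected parental cultures.
5. Work out (phospho/total with IFNβ) ÷ (phospho/total without IFNβ). You want a value well above one for the parent and about one for the clone.
6. Trace any resting signal. If empty vector produces it only in the parent, suspect interferon released in response to DNA. If it climbs with STAT1 dose and remains in the knockout, suspect overexpression. Both may contribute in the parent.

Not every lab gets this background, and nobody knows why. The evidence is thin, the kinase is unidentified, and lowering expression is a sensible but unproven fix, so let your controls decide.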